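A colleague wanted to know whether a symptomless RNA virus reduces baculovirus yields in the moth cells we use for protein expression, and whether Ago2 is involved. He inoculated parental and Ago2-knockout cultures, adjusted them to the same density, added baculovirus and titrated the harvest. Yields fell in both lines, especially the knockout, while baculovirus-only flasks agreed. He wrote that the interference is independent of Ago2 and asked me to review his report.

The usual reading is that an effect surviving a knockout does not need the gene, but that fails if the knockout creates another way to produce the effect. Removing Ago2 disables antiviral RNA interference (RNAi), so the symptomless virus may now wreck the cells. Their poor yield would resemble interference even if the normal mechanism were gone. His density adjustment cannot prevent later decline, and his control flasks never contained the RNA virus.

I recommended withdrawing the conclusion and naming cell damage as the leading untested explanation. The essential addition is to carry both lines through harvest day with the RNA virus alone, alongside mocks. He should examine them microscopically and run MTT assays, calculating 100 × infected signal / mock signal separately for each line. That figure captures metabolism as well as cell number. The concern comes from limited, correlational work in mosquito cells, so this also checks whether it extends to moth cells.

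He should then repeat the density-matched challenge and present log10(baculovirus-only titre / pre-infected titre) alongside viability, noting any titres close to the detection limit. A second, unrelated challenger would help. Suppression seen only in unhealthy flasks would suggest a nonspecific cause, though broad interference can occur in healthy cells.

I also suggested persistent cultures, passaged until appearance and growth recover and titres level off. This may take 10–30 passages, and the knockout may die out. Lower virus production in such cultures would complicate the comparison.

For mechanism, he should rely mainly on parental cells, comparing first viruses with and without sequence shared with the challenger. Extra suppression would implicate RNAi if it vanished against an unmatched challenger and came with 21-nucleotide RNAs from both strands of the shared region.

His original claim becomes reasonable if the lines prove comparably healthy. If the knockout is sicker, the report must leave Ago2's role open.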